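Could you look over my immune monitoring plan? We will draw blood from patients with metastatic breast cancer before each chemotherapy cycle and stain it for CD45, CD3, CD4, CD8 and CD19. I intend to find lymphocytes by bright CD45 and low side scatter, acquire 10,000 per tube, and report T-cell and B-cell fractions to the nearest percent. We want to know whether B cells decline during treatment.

Your gating suits this question. Some circulating breast cancer cells do carry CD45, and in some patients CD3 as well. That matters when you are counting or collecting tumor cells, because dismissing everything CD45-positive as a leukocyte throws some away.

You, however, are measuring lymphocyte fractions to the nearest percent. A milliliter of blood holds around a million lymphocytes, so a handful of tumor cells cannot move your answer. Gate on bright CD45 and low side scatter as planned, and compare each patient's B-cell percentage with their pretreatment value.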